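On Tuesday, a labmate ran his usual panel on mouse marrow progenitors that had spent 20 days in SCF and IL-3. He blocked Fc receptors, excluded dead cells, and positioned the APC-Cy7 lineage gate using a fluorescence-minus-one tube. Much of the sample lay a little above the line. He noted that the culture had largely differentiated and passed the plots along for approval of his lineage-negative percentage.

His percentage is probably too low. Cultures this old contain many mast cells, which hold antibodies nonspecifically, and his control had no lineage antibodies for them to hold. He should repeat the stain with heparin added during blocking in all tubes to curb this effect. The line belongs above the dim cells in a fully stained control whose lineage antibodies are exchanged for isotypes with the same label and concentration. Since this explanation has only qualitative support, he should check that the dim cells express FcεRIα and that fresh marrow positives remain above the line.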